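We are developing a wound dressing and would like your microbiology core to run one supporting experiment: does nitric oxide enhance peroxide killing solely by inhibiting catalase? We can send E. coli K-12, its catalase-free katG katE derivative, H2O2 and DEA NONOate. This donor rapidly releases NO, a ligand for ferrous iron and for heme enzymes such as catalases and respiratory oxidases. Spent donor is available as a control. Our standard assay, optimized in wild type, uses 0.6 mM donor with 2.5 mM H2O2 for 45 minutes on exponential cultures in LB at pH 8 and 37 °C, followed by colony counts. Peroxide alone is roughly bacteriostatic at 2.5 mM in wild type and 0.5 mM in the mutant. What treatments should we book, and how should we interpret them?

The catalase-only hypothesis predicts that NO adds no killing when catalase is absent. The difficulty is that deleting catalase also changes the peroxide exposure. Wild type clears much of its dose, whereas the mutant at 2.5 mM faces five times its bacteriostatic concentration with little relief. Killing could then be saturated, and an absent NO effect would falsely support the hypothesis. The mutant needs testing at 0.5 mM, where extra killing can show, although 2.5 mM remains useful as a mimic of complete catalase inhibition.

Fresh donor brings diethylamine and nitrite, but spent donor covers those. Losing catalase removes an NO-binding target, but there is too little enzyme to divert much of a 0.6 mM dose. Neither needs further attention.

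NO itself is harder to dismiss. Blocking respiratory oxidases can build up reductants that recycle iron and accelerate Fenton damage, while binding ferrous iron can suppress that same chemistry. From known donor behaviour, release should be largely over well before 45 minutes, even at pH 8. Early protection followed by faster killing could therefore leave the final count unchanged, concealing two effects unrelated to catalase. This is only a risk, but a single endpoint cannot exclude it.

Nor could a time course exclude it if the two effects run together. Could donor dose separate them? Respiratory oxidases are inhibited by micromolar NO or less, so that effect should saturate well below 0.6 mM donor, whereas tying up loose iron plausibly keeps increasing with dose. Your dose was optimized in wild type, where extra NO can repay any protection by inhibiting more catalase. The mutant loses that benefit, so I expect a second pathway to show best with less donor, and it could be hidden at 0.6 mM.

Book the mutant at 0.5 mM peroxide with 0, 0.03, 0.06, 0.15 and 0.6 mM donor, with matching donor-only and spent-donor groups and untreated cultures. Run your standard wild-type assay and the mutant with 2.5 mM peroxide alone alongside. Use three independent cultures, counting at 0, 15 and 45 minutes so that early protection can show, and dilute samples into catalase to stop exposure.

If any donor dose reproducibly lowers mutant survival below the product of the two single-treatment surviving fractions, catalase inhibition is not the sole mechanism, even if the effect vanishes at 0.6 mM. No enhancement across the series, with wild type responding normally, would support catalase as the main route under these conditions. A null at 0.6 mM alone would not.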